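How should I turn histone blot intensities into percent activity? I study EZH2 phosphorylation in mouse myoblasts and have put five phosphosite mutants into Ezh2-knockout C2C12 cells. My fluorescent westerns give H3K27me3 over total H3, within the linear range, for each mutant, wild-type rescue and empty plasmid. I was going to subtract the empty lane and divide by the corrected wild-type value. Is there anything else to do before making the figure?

**Best answer:** Run the set again with one more rescue, an EZH2 that assembles normally but has a disabled active site. The mouse counterpart of human Y731F is a reasonable choice once you have checked the numbering. Using your H3-normalized ratios, plot 100 × (mutant − dead)/(wild type − dead) for each independent experiment.

The trouble with your empty lane is that those cells may be leaning on EZH1. Its protein level can climb when EZH2 is removed and recede when any assembling EZH2 comes back, regardless of catalysis. You would be deducting methylation that your rescued cells no longer make, exaggerating the importance of the phosphosites.

Match expression near the endogenous level, probe all lysates for EZH1, and confirm by co-immunoprecipitation that each construct joins PRC2. Phosphosite changes can affect stability, and a poorly expressed mutant may leave EZH1 high. Flag any such mutant and compare it with empty plasmid.

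I would not assume a particular gap in myoblasts, as the evidence is narrow and correlative. Show empty plasmid as its own bar. If it lands at zero, your original calculation was fine.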